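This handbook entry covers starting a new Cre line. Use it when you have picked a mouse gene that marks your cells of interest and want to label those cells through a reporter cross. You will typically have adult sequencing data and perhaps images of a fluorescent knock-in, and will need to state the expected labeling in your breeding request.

1. Check expression at every stage from oocyte through early post-implantation, because Cre permanently records pulses that direct reporters in adults miss. Tnfrsf17 (BCMA) is specific to antibody-secreting cells in adults, but appears transiently in 4- to 8-cell embryos, and its constitutive Cre labels everything.
2. Keep stages separate, because a negative blastocyst excludes neither earlier nor later activity.
3. If transcripts appear early, favor a direct reporter or validated adult-induced CreERT2 to avoid inherited embryonic labeling.
4. Compare first-litter blood and non-lymphoid tissue with those of Cre-negative littermates, because RNA alone cannot prove recombination.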